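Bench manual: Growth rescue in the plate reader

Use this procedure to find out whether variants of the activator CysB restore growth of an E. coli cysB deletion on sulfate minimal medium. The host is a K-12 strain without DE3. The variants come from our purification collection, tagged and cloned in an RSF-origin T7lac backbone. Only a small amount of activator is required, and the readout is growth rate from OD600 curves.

The customary first move is to transfer every allele into a complementation vector. Postpone that week of work, because a high-copy T7lac construct can make enough regulator, under IPTG control, in cells that have no T7 polymerase.

1. Transform the collection plasmids directly and grow with a cysteine source, so that inactive variants can also be sampled.
2. Set up 0, 3, 5, 10 and 15 µM IPTG, since very little may suffice. Include 100 and 1000 µM for poorly expressed alleles.
3. Immunoblot every variant at a common density, loading equal total protein. Growth alone cannot distinguish a weak activator from a scarce one.
4. Assign doses that give equal bands, then wash the cells and record growth on sulfate. Recheck abundance where possible, because the medium can alter it.
5. Include empty vector at each dose. Wells without IPTG may contain enough CysB to grow.
6. Change vectors if the pilot shows no protein or no dose response, as this behavior is not established for most constructs. Use tight low-copy or chromosomal expression when you need complete shutoff or native amounts.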